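The developing gut glows in fly embryos carrying a breathless reporter, although this is a standard airway label. So do the midline and other tissues. Microscopists look past them, but a sorter gathers them all into the supposed airway sample.

Antibody against Ly6G, used to eliminate mouse neutrophils, also overreaches. During allergic lung inflammation, eosinophils bear the marker and can be lost as well, probably directly. Each tool is trusted beyond the circumstances that earned its reputation.

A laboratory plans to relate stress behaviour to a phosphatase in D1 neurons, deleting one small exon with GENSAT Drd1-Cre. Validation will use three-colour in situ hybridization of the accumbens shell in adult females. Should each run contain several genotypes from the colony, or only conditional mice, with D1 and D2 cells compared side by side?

A single marker decides which cells are altered, so any others that share it will be silently included. D2 neurons could thus join the knockout as gut joins the airway sample, and a joint effect would be reported as a D1 function.

Several genotypes are needed. For at least one floxed gene, this driver removes the mRNA from most shell D2 neurons, possibly through transient Cre expression in development. Measure D2 cells against those of Cre-negative mice, and read both types against a germline null, in which about 20% of cells can still appear positive. Retention is (conditional − null) / (Cre-negative − null). If it falls in both types, do not assign the behaviour to D1 neurons alone.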